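Boil a familiar yeast amyloid in detergent, and its smear on a gel collapses to single molecules. I've been reading that this makes a poor entry requirement for new amyloids. Some partly survive boiling, and others enter the gel only afterwards, probably because heat breaks up huge assemblies. Insisting on the familiar pattern loses the most resistant ones.

What I take from this is that a definition drawn from known examples rejects unfamiliar real ones, and the survivors seem to confirm it.

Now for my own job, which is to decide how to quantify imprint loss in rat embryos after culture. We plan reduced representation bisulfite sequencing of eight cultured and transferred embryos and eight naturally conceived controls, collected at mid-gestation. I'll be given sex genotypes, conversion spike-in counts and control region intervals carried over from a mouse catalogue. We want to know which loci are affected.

Those intervals are also a definition drawn from known examples. Requiring overlap would be my boiling test, and imprinted CpGs beyond the edges would be my resistant amyloids. I could end up clearing the culture method because the damage lay in patches I'd filtered out. Catalogue boundaries can divide or clip real regions even in mouse, removing most of their signal, so I suspect the same in rat.

The remedy differs a little. A smear in either gel lane counts, but I can't count every nearby CpG, because nonimprinted DNA would dilute the score. I'll plot gaps and 1–2 kb flanks first, looking for continuous runs near 50% in controls with severe loss in affected embryos. Only those will justify merging or extending. I'll then hold the boundaries constant, average every CpG with at least 20 reads in all samples, and show scores before and after revision.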